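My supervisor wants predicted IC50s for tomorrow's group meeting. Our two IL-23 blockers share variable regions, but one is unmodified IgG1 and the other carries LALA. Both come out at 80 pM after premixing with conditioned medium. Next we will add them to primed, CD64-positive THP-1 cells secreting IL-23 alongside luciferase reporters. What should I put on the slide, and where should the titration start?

Put down about 80 pM for unmodified IgG1 and about 800 pM for LALA, with a range of 400-1,600 pM. Premixed values flatter an antibody, apparently because cytokine made continuously next to reporters is harder to intercept. Anchoring on CD64 cancels that disadvantage for the unmodified antibody without taking it below baseline, whereas LALA bears the full cost. Run twelve threefold dilutions from 160 nM. Label the predictions as rough, since the supporting evidence is slim, and check each shift against a premixed curve run in parallel.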